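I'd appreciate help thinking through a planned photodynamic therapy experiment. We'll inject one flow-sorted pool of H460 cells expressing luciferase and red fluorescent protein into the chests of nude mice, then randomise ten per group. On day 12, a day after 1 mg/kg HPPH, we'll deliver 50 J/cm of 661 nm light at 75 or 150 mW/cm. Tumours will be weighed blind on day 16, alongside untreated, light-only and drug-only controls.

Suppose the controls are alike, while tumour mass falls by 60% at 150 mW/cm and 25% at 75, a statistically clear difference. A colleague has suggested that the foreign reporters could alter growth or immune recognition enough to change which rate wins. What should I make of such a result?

The detail that matters is that every mouse receives the same sorted pool before randomisation. Any growth cost or immunogenicity of luciferase and the red protein is therefore shared by all groups, and using a pool also avoids the quirks of a single clone. To change the winner, the reporters would have to interact with the light delivery rate itself, strongly enough to reverse a gap between 40% and 75% of control mass, which is nearly twofold.

Could immunity do that? Different rates can produce different amounts of inflammation, and foreign reporters can provoke rejection in immunocompetent mice. However, that recognition depends mainly on T cells, which nude mice largely lack. Their natural killer cells and macrophages remain active, but do not specifically recognise these intracellular proteins, and the tumour is already a human graft full of foreign antigens. There are also only four days between illumination and weighing, leaving little time for a modest growth effect to compound.

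A direct optical interaction is similarly unlikely. Common red fluorescent proteins absorb mainly at about 550 to 590 nm and very little at 661 nm, so they should neither shade the HPPH nor act as a second photosensitiser. Because you are weighing tumours, changes in reporter brightness cannot distort the endpoint either.

I would take the result at face value. At 1 mg/kg HPPH and 50 J/cm, delivery at 150 mW/cm reduces day-16 tumour burden more than delivery at 75 mW/cm in this model. The similar untreated, light-only and drug-only groups support a photodynamic effect requiring both drug and light. Slower delivery is often expected to do better because it conserves oxygen, but that depends on the tissue and regimen and does not override your direct comparison. You do not need to repeat the experiment with unlabelled cells to report that the higher rate was more effective.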